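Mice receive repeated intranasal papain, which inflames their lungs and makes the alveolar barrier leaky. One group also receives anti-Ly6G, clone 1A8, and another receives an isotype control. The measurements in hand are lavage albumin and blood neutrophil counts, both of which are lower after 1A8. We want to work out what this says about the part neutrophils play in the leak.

Assigning the whole difference to neutrophils would credit them with the work of every cell the antibody removed. Papain recruits eosinophils, which can carry Ly6G in type 2 inflammation.

Suppose, for illustration, that contributions add:

Drop in leak = a × neutrophils lost + b × eosinophils lost.

Here a and b are unknown effects per cell. One comparison cannot establish a unless the second term is known, so examine both its factors.

First find the eosinophil loss. Count lung cells that are CD11b-positive, Siglec-F-positive, CD11c-low and high in side scatter, confirming them on cytospins. Leave Ly6G out of all gates, since injected antibody masks it. Percent loss is 100 × (1 − treated count / isotype count). If eosinophils are preserved, their term vanishes and a neutrophil contribution is supported.

Otherwise, probe b using anti-CCR3 against its own isotype. It must spare neutrophils and remove at least as many eosinophils as 1A8. An unchanged leak suggests b is near zero, again supporting neutrophils. A reduced leak leaves a unresolved, which calls for testing 1A8 in mice already lacking eosinophils.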